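"Resistant", in a table of HIV antibody results, is easily misread as "unaffected". It usually means that inhibition never reached 50%. An antibody can act reproducibly on many strains yet level off below that figure, so the table makes it seem narrower than it is.

Drug researchers face a similar trap when they accept a binding site only if the drug blocks a light-activated mimic from tagging it. Real sites for weak, oily drugs can stay tagged, perhaps because both molecules fit at once. The chemistry differs, but each test is tailored to well-behaved positives and consistently turns away another sort.

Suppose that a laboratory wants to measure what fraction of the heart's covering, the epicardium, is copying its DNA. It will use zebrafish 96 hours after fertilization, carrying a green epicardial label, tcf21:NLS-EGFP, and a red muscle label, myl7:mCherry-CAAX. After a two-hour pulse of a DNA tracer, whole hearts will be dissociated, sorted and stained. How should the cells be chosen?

Habit suggests accepting only the well-behaved ones, and discarding anything with both colours as two cells stuck together. But some epicardial cells on the ventricle of these fish are weakly red, for no established reason. They would go the way of the half-hearted antibody response and the stubbornly tagged site. The measured rate would probably lean towards that of the outflow tract, the heart's exit, and would mislead if the regions divide at different speeds.

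The laboratory should first find the two-coloured cells in intact hearts, using single confocal slices to distinguish them from neighbouring muscle. If they are epicardial, it should collect them alongside the green-only cells, setting boundaries with unlabelled and single-colour hearts. Their share in the sorter should roughly match their share under the microscope, and both groups should enter the final count.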